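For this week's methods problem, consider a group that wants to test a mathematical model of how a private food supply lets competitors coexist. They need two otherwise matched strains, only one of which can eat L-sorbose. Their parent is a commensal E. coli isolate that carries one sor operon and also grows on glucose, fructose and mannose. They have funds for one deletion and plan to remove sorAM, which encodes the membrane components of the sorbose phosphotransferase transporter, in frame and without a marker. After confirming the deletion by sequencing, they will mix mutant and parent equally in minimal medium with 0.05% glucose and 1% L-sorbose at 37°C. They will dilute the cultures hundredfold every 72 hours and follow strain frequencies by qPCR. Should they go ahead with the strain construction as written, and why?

What we need is a strain that cannot eat sorbose, and deleting its transporter delivers that only if there is no other way in. An in-frame, markerless deletion largely settles polarity and marker costs, but sequencing cannot tell us whether the food is private.

So what remains in the mutant? The transporter normally delivers sorbose 1-phosphate, which SorE reduces to sorbitol 6-phosphate and SorD oxidizes to fructose 6-phosphate. We would keep both enzymes and their regulator. We would also keep the glucose, fructose and mannose phosphotransferase systems, which have overlapping specificities, and sorbose is a close relative of fructose. If one of them admits it, the rest of the pathway is waiting.

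Could we dismiss such uptake as too weak? At trace concentrations perhaps, but we are supplying 10 g/L divided by 180 g/mol, or about 56 mM, enough for a poor transporter to matter. Glucose repression will not protect us for long, because the glucose should run out within hours, leaving most of each 72-hour cycle for slow growth on sorbose. Serial transfer would then strongly favor any mutation that improves uptake.

Now suppose we saw both strains persisting. We might credit the private resource while the mutant was actually sharing it, and qPCR would look the same either way. An overnight growth test could easily miss this. The leak is a risk rather than an established property of this isolate, but it threatens the model's central assumption, and we can reduce it without paying for another deletion.

We should therefore change the construction and remove the whole sor operon as our one markerless deletion. I am fairly confident that this will prevent growth on sorbose, and much less confident that removing sorAM would. Before mixing, we should grow the mutant alone for the full 72 hours on the planned glucose with and without 1% sorbose, checking that sorbose neither adds yield nor inhibits growth.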